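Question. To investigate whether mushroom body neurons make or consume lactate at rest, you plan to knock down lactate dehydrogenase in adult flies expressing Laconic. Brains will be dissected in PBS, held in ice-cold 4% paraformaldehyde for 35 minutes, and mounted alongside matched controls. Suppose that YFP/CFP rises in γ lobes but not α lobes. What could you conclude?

Model answer. The measurement is made after the process under study has been stopped. That need not invalidate it, because evidence can reside in something more durable than the activity that produced it. Long-dead spiders in concentrated ethanol still provide RNA sequences, probably because water loss slows breakdown and fragments are sufficient.

Here, free lactate can wash out while the sensor stays behind, possibly in its earlier conformation. Rejecting the result because the brains were dead would discard a real metabolic difference. Laconic does retain relative steady-state differences under these conditions.

Binding lactate lowers its ratio, so the knockdown γ lobes contained less lactate. This suggests that resting γ neurons use the enzyme to maintain a lactate pool. The α lobes, where the enzyme is scarce, provide an internal control. To strengthen the conclusion, confirm that a 40 mM lactate bath before fixation lowers the ratio. Then fix separate Pyronic flies identically, expecting their γ lobe ratio to fall with knockdown as pyruvate accumulates.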